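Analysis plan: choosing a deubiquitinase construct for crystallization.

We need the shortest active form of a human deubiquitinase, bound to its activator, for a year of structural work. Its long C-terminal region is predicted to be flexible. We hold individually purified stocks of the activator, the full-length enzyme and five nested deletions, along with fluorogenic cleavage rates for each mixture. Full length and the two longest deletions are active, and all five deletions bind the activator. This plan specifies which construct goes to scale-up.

No construct will be rejected until it has been tested after co-expression with the activator. The activator may protect a surface that otherwise aggregates, and short constructs may depend on having that protection during synthesis. They could then bind yet remain inactive on mixing, even though full length reconstitutes well. Choosing from the present rates could commit us to a flexible tail that hinders crystallization.

**Preparation.** All six enzymes will carry N-terminal tags and be co-expressed with untagged activator from compatible plasmids. Affinity capture will be followed by gel filtration to remove aggregates. Mixed stoichiometries will be resolved by ion exchange, with masses checked by light scattering where available.

**Measurement.** We will quantify both subunits against gel standards, match enzyme concentrations, and titrate in activator to a rate plateau to offset dissociation. Enzymes purified alone will be assayed in parallel, with and without saturating activator. Activator alone and a co-expressed active-site mutant will reveal contaminating activity.

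**Calculation.** Relative activity equals a construct's initial rate per enzyme divided by the full-length value from the same route. Active constructs will also receive substrate titrations to determine Michaelis constants and turnover numbers, since rescue may be incomplete.

**Decision.** Constructs active by both routes are eligible. Those active only after co-expression are also eligible, because the missing segment probably serves assembly or recovery and is unnecessary for catalysis. Those inactive by both, despite forming soluble, unaggregated complexes, probably lack a required region and will be dropped. Absence of co-purifying activator will be recorded as a possible binding or folding defect. We will scale up, by co-expression, the shortest eligible construct with kinetics near those of full length.

**Limits.** Route-dependent activity is sparsely documented, and its explanation is unproven. If it appears, we will slowly heat the enzyme with zero to two equivalents of activator, or of an unrelated protein, and check whether only the activator delays the rise in light scattering. Our chosen boundary will not establish what cells require.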